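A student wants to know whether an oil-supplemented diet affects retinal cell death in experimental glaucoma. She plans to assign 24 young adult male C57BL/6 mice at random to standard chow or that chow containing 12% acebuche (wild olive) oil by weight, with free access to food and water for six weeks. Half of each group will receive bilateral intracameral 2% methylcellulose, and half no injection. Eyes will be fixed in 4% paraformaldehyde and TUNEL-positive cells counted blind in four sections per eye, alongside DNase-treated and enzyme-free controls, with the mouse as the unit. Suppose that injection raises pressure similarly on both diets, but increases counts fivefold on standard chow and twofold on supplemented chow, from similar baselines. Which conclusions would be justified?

Let's draw the four groups, with six mice in each. The uninjected groups have similar counts, so we can compare the fold changes directly. Injection takes us from one unit to five on standard chow and from one to two on supplemented chow. That is 60% fewer labelled cells in injected eyes, or 75% less of the injury-related excess. Since pressure rose similarly, a weaker pressure insult doesn't explain the difference.

Now we should ask whether the oil changes how much the mice eat or weigh. Taking rough values of 3.3 kcal per gram for chow and 9 for oil, we get about 4 for the mixture, a rise of around 20%, with other nutrients diluted by 12%. Could the mice dislike it enough to gain protection from calorie restriction? That would take substantial, sustained undereating, whereas mice generally accept oily chow readily. We would expect slightly fewer grams eaten and perhaps modest weight gain, neither of which is likely to remove three quarters of the excess death. Any effect of drinking on eye pressure is already covered by the pressure readings. Besides, her question concerns the supplemented diet, and its energy content is part of that treatment.

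Could the staining mislead us? The DNase and enzyme-free controls check that labelling works and that background is low, and a processing artefact would have to favour one diet only in injected eyes. Nothing here suggests that.

So, with the diet-by-injection interaction supported in her analysis, she can conclude that the supplemented diet reduces retinal cell death, as measured by TUNEL at this time point, in this mouse model, and does so without lowering pressure. That answers her question. Whether acebuche outperforms other oils, which constituent is responsible, whether the spared cells are ganglion cells and whether vision is preserved are separate questions.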